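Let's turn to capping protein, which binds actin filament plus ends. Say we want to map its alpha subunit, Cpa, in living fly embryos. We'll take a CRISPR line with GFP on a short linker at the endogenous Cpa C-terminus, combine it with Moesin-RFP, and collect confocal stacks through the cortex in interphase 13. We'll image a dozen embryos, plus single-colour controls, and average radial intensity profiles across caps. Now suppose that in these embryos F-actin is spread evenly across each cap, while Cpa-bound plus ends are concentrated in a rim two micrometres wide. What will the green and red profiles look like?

Consider what a tagged Cpa molecule goes through. It is supplied maternally, so its GFP has generally had hours to mature. It pairs with the beta subunit, diffuses through the cytoplasm, binds a plus end and is released as the network turns over, within seconds to tens of seconds. Interphase 13 lasts roughly ten minutes or more, so its distribution should keep up with the cap, and a quick live stack will catch it in place.

The tag deserves thought, because the alpha subunit's C-terminal region helps bind the plus end. However, a linked GFP leaves those binding residues present, and endogenous expression avoids a large excess of unpaired subunit. To erase the rim, the fusion would have to weaken binding enough that most of the protein stayed free. Capping protein normally binds with roughly nanomolar affinity or better and is present at roughly micromolar levels, so a modest loss would change little. It is also essential, so a severe defect should be evident in the stock. Homozygous viability, fertility and normal caps would be good reassurance.

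The other concern is geometry. Caps are domed and their edges turn down into furrows, so a projection can brighten the perimeter of any cortical marker. That would affect both colours, and measuring along the cap surface or taking the green-to-red ratio will separate it from real enrichment. Optical blur of roughly 0.3 µm laterally is far too small to hide a 2 µm band.

You should see a green profile that is lower in the centre and rises to a peak about 2 µm wide at the rim, above a background of free Cpa-GFP. The red profile should be roughly flat across the cap and fall at its boundary, since the moesin marker binds along filaments. Align the profiles to each cap's edge before averaging so that size differences don't smear the peak.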